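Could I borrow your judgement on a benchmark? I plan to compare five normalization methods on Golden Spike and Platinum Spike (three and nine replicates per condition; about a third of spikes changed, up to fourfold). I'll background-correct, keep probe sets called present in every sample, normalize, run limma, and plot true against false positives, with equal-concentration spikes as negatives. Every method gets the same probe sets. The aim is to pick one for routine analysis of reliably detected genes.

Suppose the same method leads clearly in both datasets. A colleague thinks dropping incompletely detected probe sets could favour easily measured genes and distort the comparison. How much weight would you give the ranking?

I'd give it a good deal of weight, enough to adopt the winner for your routine work.

The filter does favour easily measured genes. It drops most empty probe sets and weak spikes, including some that fall below detection only in their lower condition, so the curves will probably look better than they would for the whole array. But could that make you pick the wrong method? It would have to give the methods different tests, or remove the genes you care about. All five get identical probe sets, chosen before normalization, and reliably detected genes are exactly what you intend to analyse. Another method might do better near the detection limit, but you won't be working there.

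Then there's the agreement between datasets. Golden Spike's changes all go in one direction, whereas Platinum Spike's are roughly balanced and better replicated, so they make quite different demands on normalization. A clear lead in both is hard to put down to a quirk of either design. Keep the filter and run the comparison.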